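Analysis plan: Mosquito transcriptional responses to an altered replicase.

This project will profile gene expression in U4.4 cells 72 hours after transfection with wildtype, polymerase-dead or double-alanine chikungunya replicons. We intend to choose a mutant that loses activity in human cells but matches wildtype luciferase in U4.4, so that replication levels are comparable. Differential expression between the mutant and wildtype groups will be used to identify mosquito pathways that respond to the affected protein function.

Genotype the replicon in every mutant sample before making libraries. A chikungunya double-alanine mutant with this activity pattern can be mostly mutant in mosquito cells on day one and mostly wildtype on day three. Our contrast could therefore compare wildtype with itself, and matching luciferase would give no warning.

An aliquot of each 72 hour extract will undergo RT-PCR and Sanger sequencing across the altered codons. The input transcript and a reaction omitting reverse transcriptase will serve as controls, and traces will be inspected for overlapping peaks.

Samples containing wildtype will not enter the mutant group. We will attempt a replacement from a fresh, confirmed clone and genotype it again, since it could still revert.

Samples showing only mutant bases must contain clearly more replicon RNA than the polymerase-dead group by quantitative RT-PCR, because residual input also reads as mutant. Their remaining coding sequence will be checked for compensatory changes.

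Only samples meeting these conditions will supply mutant libraries. If none qualifies, we will drop that contrast and analyse wildtype against polymerase-dead alone.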